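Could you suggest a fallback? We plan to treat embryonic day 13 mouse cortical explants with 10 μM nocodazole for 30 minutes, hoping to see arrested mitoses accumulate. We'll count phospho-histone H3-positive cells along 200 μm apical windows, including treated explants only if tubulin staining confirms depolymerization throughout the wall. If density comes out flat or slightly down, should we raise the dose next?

Poor penetration would be most people's guess, but your tubulin criterion covers that. Look instead at what you're counting per. Whenever an intervention enlarges the denominator, a steady signal seems to drop and a rising one can seem flat. Yeast researchers meet this when they divide a DNA-binding signal by a free-enzyme control: a mutation can boost the control, making intact binding appear lost.

Your denominator is apical length. If progenitors spread, fewer fit in each window, and you could blame the dose for a change in shape.

Short nocodazole exposures can thin the wall and stretch its surface 1.2–1.3-fold, costing roughly a fifth of the density. Reports are mixed, so test this before adding more drug. Trace the surface between the same landmarks before and after treatment, since fixed windows conceal expansion. Divide the treated after/before ratio by the vehicle ratio, and multiply treated density by the result. Half an hour may still yield no accumulation, but judge that from the corrected values.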